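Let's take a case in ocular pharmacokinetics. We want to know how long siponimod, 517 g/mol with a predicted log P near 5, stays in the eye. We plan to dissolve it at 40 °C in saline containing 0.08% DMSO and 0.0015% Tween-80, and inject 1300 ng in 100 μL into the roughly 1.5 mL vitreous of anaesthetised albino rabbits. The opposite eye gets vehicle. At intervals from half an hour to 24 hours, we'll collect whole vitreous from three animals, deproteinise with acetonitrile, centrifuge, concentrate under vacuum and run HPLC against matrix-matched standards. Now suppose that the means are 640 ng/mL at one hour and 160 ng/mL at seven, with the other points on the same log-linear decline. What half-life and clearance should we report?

Your concentrations fall fourfold in six hours, which is two halvings and a rate constant of 0.231 per hour. Before calling that elimination, I would consider precipitation. You inject a lipophilic drug at 13 μg/mL, about 25 μM, with very little solubiliser. Acetonitrile extraction of whole vitreous would count solid drug along with dissolved drug, so a depot could make you measure dissolution instead.

To matter, that depot would have to hold a substantial share of the dose for hours. However, mixing into the vitreous dilutes the drug to under 2 μM, and protein binding should help keep it dispersed. A lasting depot would also tend to produce a shoulder or slow tail, whereas your decline stays log-linear over about eight half-lives. Brief precipitation is not strictly excluded, but it is unlikely to govern this curve.

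The other concern is whether drug in dosed vitreous is recovered as well as drug spiked into standards. A constant proportional loss would cancel from the half-life, but would inflate clearance. Matrix-matched standards taken through the same preparation should cover this, and you have a separate check. Extrapolating to time zero gives about 806 ng/mL, while 1300 ng in 1.5 mL plus the injected 0.1 mL predicts about 810 ng/mL. That agreement argues against any substantial loss in the syringe, through reflux or during extraction.

I would report a vitreous half-life of 3.0 hours and a clearance of about 0.37 mL/h, or 6.2 μL/min. That follows from dividing the dose by an area under the curve of about 3,490 ng·h/mL, with an apparent distribution volume of 1.6 mL. The clearance is roughly twice rabbit aqueous flow, which is reasonable for a lipophilic molecule that also leaves across the retina. These values describe loss from the vitreous, as retention in the retina was not measured.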